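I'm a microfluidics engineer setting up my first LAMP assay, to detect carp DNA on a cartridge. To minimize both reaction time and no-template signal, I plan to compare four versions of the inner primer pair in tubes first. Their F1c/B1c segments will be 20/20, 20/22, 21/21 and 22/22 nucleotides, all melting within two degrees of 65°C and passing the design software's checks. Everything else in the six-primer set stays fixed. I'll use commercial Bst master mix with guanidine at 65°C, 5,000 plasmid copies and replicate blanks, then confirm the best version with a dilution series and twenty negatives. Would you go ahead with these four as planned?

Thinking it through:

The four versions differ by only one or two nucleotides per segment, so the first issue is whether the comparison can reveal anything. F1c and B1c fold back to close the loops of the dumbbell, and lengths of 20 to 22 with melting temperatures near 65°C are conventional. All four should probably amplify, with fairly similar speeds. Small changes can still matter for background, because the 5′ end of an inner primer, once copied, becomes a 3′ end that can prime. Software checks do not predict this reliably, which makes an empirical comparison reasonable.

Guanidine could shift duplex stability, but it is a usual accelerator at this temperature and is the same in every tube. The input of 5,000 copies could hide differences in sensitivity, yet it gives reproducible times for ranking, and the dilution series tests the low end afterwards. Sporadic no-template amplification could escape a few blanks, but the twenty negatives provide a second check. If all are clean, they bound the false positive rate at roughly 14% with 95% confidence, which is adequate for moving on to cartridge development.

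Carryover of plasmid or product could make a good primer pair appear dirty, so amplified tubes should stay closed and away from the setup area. Would any of these checks reveal that all four versions were slower or dirtier than necessary? They would not. The blanks compare near copies, and the dilution series and twenty negatives examine only the winner. The requirement that stems melt near 65°C is never tested, although a stem folding within one strand should be more stable than a two-strand calculation suggests.

Shorter stems might therefore work. That they often work better is empirical knowledge, beyond what this argument can show. At 65°C, trimming both to about 12 to 17 nucleotides often speeds amplification or reduces no-template signal, whereas about 10 tends to be too short. The evidence comes from few assays, the best length varies, and the effect on detection limit is unsettled, so the planned dilution series still matters.

The four versions should be replaced. Trim F1c and B1c together from their 5′ ends, aiming for about 17 nucleotides at a melting temperature of 57°C, 15 or 16 at 52°C, 14 at 47°C, and 12 at 40°C. Calculate these for the stem alone, allow extra bases in AT-rich sequence, and keep the rest of the set fixed.

Run positives and replicate blanks for 90 minutes. Among the pairs whose worst blank is cleanest, the fastest should go on to confirmation and then the cartridge.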